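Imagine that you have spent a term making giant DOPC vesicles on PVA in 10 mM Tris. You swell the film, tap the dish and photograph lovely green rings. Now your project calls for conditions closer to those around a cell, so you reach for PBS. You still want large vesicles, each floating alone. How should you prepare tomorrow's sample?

Change both the loading and the harvest. In physiological salt, vesicles swell as crowded domes anchored to the film, so your usual tap sends them off in bunches. Give them room by spreading little lipid, about 1.3 micrograms per square centimeter. Once they have swollen, gently pipette 200 microliters of buffer up and down just above the surface. Do not tap, and do not sonicate, since even seconds of ultrasound leave smaller, damaged vesicles. The evidence here is qualitative, so look after transfer, and use less lipid if you see bunched rings.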